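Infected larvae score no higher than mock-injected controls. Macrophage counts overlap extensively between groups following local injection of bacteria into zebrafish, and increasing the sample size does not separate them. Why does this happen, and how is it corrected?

Most likely, injection injury is recruiting macrophages in both groups. Compare uninjected, mock and infected larvae at 2, 6 and 24 hours to separate these causes:

1. If mock counts exceed uninjected counts substantially, wounding or contaminated vehicle is masking the response. Use finer needles, about 1 nl and fresh endotoxin-free PBS.
2. If both injected groups stay near baseline, suspect underdosing. Resuspend fluorescent bacteria before loading, confirm delivery, plate larvae immediately for CFU, and try three and ten times the dose.
3. If groups separate only later, score then, once the wound response has subsided.
4. If even uninjected counts are high, your region includes resident cells. Tighten it without excluding recruited cells, and count blind.
5. If you count inside the ear at 4 days post fertilisation, look just outside, as macrophages enter less readily then. Include that tissue in every group, or inject at 3 days.

If nothing separates, try the hindbrain ventricle at about 30 hours post fertilisation, where background is low.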